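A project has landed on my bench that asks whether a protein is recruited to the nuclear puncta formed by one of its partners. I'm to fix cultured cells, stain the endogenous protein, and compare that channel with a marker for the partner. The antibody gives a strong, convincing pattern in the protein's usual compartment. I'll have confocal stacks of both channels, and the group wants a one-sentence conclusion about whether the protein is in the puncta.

Specific staining in the puncta would be easy to interpret. A blank needs more work, because a convincing pattern elsewhere doesn't show that this antibody works there. In chicken cells, one polyclonal p32 antibody stains an overexpressed, truncated GFP fusion in the cytoplasm, in clumps and in the nucleoplasm, and still misses its nuclear puncta. No one knows the cause. The evidence is qualitative and comes from one antibody and protocol, so I have to find out how mine behaves.

Could I just stain the partner or a tag? No, that would tell me about a different antibody. I need puncta where I can see my target independently.

First, I'll build a fluorescent fusion that keeps the epitopes and gets into the nucleus. If a targeting signal sends it elsewhere, I may have to remove that signal.

Second, I'll express it, including cells that co-express the partner, since puncta formed by the fusion alone may be different structures.

Third, I'll stain with the very antibody and protocol used in the real experiment, choosing a secondary I can distinguish from every fluorescent protein present.

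Fourth, I'll confirm that the antibody detects the fusion's diffuse or cytoplasmic pool, so I know it recognises the construct.

Fifth, and most important, I'll find the partner's puncta that contain the fusion by its own fluorescence, then see whether the antibody is enriched in them. I mustn't treat those overexpressed puncta as proof of endogenous recruitment or binding.

If the antibody tracks the fusion, my sentence for a negative stain will say "no detectable enrichment". If the fusion never enters, it will say that the antibody is unvalidated there. If the antibody misses fluorescent puncta, I'll try another antibody, fixation or permeabilisation and repeat the check, or tag the endogenous gene, knowing that none is an established fix. Unless one of those settles it, I'll write that endogenous recruitment is undetermined.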